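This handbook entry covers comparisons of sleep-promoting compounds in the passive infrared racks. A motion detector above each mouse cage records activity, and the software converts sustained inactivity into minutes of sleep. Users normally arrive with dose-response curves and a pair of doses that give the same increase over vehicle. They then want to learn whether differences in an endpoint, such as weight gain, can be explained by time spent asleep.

Confirm the dose pair electrically before interpreting the endpoint. The detectors can count awake, sedated mice as asleep, and compounds differ in how much of this state they cause.

1. Record EEG/EMG with infrared monitoring in a subset under vehicle and every compound, at the intended doses and time. Validation in undrugged mice cannot reveal a drug's bias.
2. Balance treatment order and allow washout, so that carryover does not distort the comparison.
3. Score wake, NREM and REM hourly, and separate light from dark, because daily totals can hide active-phase sedation.
4. Calculate infrared sleep minus EEG sleep for each treatment and phase. Deduct (compound bias − vehicle bias) from the apparent gain, since ordinary vehicle subtraction leaves this amount behind.
5. Compare compounds on EEG total and NREM sleep. Adjust doses unless the confidence intervals exclude differences that are substantial relative to the gain, because such differences could explain the endpoint.
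6. Report duration as a possible cause whenever the match is unconfirmed, since equal inactivity does not establish equal sleep.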